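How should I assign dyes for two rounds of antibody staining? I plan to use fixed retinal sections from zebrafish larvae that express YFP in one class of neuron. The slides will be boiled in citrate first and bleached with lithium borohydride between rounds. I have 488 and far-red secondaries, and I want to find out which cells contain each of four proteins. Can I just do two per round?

**Best answer:** Only if your green channel proves to be empty. Citrate boiling quenches GFP, but in fixed zebrafish retina, YFP and DsRed can survive both that and borohydride. Ordinary imaging cannot tell YFP from a 488 dye, so those neurons could look positive for a protein they lack.

Results differ between labs, so test your own line before settling the panel. Photograph unstained sections before and after your exact treatment, using the exposure you intend for staining. Treat a non-transgenic sibling alongside them to show you what background looks like. Repeat this whenever the line, age, fixation or heating changes.

In the real experiment, take your no-primary control from the YFP fish too, because non-transgenic tissue cannot reveal leftover reporter.

If the treated YFP sections drop to the sibling's background, go ahead with two proteins per round. Otherwise, keep green as a cell marker throughout and detect your proteins in far-red on separate sections, or run the original panel on non-transgenic fish.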